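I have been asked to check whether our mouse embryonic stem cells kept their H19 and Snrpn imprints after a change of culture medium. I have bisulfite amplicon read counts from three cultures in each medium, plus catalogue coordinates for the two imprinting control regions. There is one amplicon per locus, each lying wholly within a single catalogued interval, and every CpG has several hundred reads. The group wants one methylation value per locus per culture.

A quick overlap would understate imprint loss if informative CpGs fell between catalogued intervals or just past their edges. That happens when reads reach beyond approximate boundaries, and it calls for inspecting gaps and flanks. My amplicons each sit inside one interval, however, so the overlap discards nothing, and moving an edge would add no data. I will use the coordinates as supplied. For each CpG I will take 100 × methylated reads / total reads, average by locus within each culture, and compare media, expecting about 50% for an intact imprint.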